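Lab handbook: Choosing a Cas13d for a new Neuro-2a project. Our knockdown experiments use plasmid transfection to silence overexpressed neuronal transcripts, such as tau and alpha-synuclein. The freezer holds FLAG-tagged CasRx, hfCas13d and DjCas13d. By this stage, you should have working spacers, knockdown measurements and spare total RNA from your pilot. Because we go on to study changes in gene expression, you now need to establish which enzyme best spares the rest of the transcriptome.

The customary shortcut is to run the spare RNA and reject anything that fragments 28S, but this can eliminate the cleanest enzyme. Fragmentation may be a peculiarity of CasRx and its relatives, including hfCas13d. DjCas13d can perturb hundreds more genes without showing it. Do not use it even as a preliminary filter, or substitute integrity numbers or Cas13 protein loss.

1. **Move the enzymes into a common vector expressing untargeted mCherry.** Loss of this bystander reflects transcriptome damage better than rRNA does.
2. **Use your most abundant intended target.** Weakly expressed transcripts may trigger too little activity to distinguish the enzymes.
3. **Transfect targeting and non-targeting guides, with three or four replicates each per enzyme.** Match the spacers for fairness, and supply each ortholog's own direct repeat for proper guide recognition.
4. **Record fluorescence and knockdown at 48 hours.** Hold exposure constant so that wells are comparable. Knockdown matters because an inactive enzyme also looks harmless.
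5. **Subtract background and divide targeting by non-targeting signal within each enzyme.** This retention ratio cancels baseline differences between constructs. At similar knockdown, adopt the enzyme nearest one, whatever its gel looks like.
6. **Run a two-way ANOVA.** The enzyme-by-guide interaction asks whether reporter loss differs beyond replicate scatter.
7. **Probe non-targeting lysates for FLAG.** Expression varies, and hfCas13d can match DjCas13d with about 3.5-fold less plasmid. A dirtier enzyme with a weaker band cannot be excused by overexpression. In other cases, titrate it down with filler DNA and retest.
8. **Resolve ties and critical choices by triplicate RNA-seq.** Compare each enzyme with its own control at adjusted p below 0.1 and at least 1.4-fold change. Count both directions, since damage includes downstream responses.

Usually hfCas13d should prevail, though its retention may fall short of one. The evidence base is small, and reporter agreement with sequencing is established only for overexpressed targets, at roughly 10,000 transcripts per million. Verify by sequencing before extending the ranking to scarcer targets or viral delivery.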